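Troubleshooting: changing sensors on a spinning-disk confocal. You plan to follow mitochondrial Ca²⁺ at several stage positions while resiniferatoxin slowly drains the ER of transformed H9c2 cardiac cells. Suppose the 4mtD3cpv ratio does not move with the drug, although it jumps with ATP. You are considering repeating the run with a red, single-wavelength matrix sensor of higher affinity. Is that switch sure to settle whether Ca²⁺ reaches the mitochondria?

No, the switch alone will not settle it, although it is the right next step. Without it you risk a convincing false negative. In these cells, a small, slow leak can raise the signal of the red sensor mito-R-GECO1 while 4mtD3cpv stays flat and still responds to ATP.

The difference probably reflects sensitivity, since the listed Kd values are about 0.14 µM and 0.6 µM, respectively. But R-GECO1 also responds to pH, and it has no ratio to correct for drift as the stage moves.

Run the two probes on sister coverslips with identical additions. Take a vehicle coverslip through the same positions for the same time, and divide each red trace by its own starting fluorescence. Record matrix pH under the same drug treatment.

If both probes detect only ATP, verify release with an ER sensor and titrate the dose before reporting no detectable transfer. If only the red signal rises, call it Ca²⁺ once you have shown that pH cannot explain it or that blocking the mitochondrial Ca²⁺ uniporter removes it.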